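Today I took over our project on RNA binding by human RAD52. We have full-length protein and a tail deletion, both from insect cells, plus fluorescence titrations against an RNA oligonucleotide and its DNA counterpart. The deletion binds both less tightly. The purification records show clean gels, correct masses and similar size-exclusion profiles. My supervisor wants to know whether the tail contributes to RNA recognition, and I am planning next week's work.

The weaker DNA binding makes me wonder whether I am comparing the same assembly. RAD52 preparations can hold both open and closed rings, and nothing in these records would reveal that. Adding CD would not help either. Losing the tail can raise the closed share, and closed rings can be about an order of magnitude weaker on ssDNA. I do not know whether that gap extends to RNA.

My first job is a Resource S run for each protein, in 25 mM HEPES pH 7.0 with reductant and a 0.2–0.6 M salt gradient. Laboratories do not all find both species, so I need to see them myself. Open rings should lead, although the altered charge means I need EM class averages to be sure.

If there are two forms, I will pool them separately and titrate open against open on both substrates, at equal ring concentrations. Should the RNA defect vanish, I will attribute it provisionally to ring closure. Should it persist, I will test directly whether the tail binds RNA.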